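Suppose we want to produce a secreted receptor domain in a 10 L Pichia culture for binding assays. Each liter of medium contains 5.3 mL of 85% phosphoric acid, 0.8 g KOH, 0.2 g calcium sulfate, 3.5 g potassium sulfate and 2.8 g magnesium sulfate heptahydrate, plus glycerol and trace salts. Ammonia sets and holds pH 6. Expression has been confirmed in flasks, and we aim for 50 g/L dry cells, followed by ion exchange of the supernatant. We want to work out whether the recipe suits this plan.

1. Begin with where the nitrogen comes from. The salts contain none, so the initial supply is the ammonia that neutralizes the acid. At pH 5.5 to 6, each phosphoric acid molecule has given up about 1.1 protons. KOH takes some, and ammonia takes the rest. In mM, this gives:

   Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

2. Insert the amounts. The acid stock is about 14.7 M, so the medium has 78 mM acid and 14 mM KOH. Ammonium is therefore near 70 mM, against roughly 350 mM at full strength.

3. Convert this to biomass. That reserve is about 1 g of nitrogen per liter. Dry cells are roughly 8% nitrogen, so it covers 12 g/L, a quarter of our target.

4. Consider the remainder. It must come through a controller that responds to acidity and cannot detect low ammonium. In this medium, proteolysis can set in suddenly and consume the whole product. Since the loss is permanent and can fall between daily checks, we must act in advance.

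5. **Add 5 to 6 g/L ammonium chloride before setting the pH and inoculating.** At 53.5 g/mol, this contributes about 100 mM, for a total near 170 mM. Ten liters need 50 to 60 g.

6. Account for the salt. Initial conductivity rises by around 12 mS/cm, so plan on dilution or diafiltration before ion exchange. Lower the dose only after a comparison run shows intact product.

7. Verify the outcome. The arithmetic shows a small reserve, but it does not prove that starvation releases proteases, and practical evidence covers only a few related proteins. Sample every few hours from the glycerol feed onward for ammonium and reducing gels. Supplement ahead of depletion, and harvest when intact receptor domain peaks. Denser cultures, faster strains or longer inductions may need more ammonium, as well as phosphate, potassium and magnesium.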